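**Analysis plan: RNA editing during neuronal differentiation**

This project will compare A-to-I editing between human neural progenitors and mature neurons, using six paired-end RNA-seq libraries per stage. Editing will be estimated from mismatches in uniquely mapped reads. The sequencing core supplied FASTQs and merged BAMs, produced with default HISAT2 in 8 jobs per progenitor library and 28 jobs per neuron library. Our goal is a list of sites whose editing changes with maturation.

All libraries will be realigned, each in one multithreaded process, before any sites are called. Filtering the supplied BAMs for unique reads would treat the stages unequally. Each HISAT2 job learns its own junctions, and smaller jobs probably overlook more alternative placements. Splitting can thus inflate unique reads by a percent or two while scarcely changing alignment rate. Misplaced reads from similar gene copies could then contribute mismatches that resemble editing.

The consequences for editing calls are untested, so we will measure them in one neuron library aligned with 1, 8 and 28 processes. We will express changes in unique reads and secondary alignments as 100 × (merged − unsplit) / unsplit. We will also compare mismatch rates and match unique reads by name and mate to find changes of chromosome or position.

Stage comparisons will use only the new unsplit alignments. Because these are not ground truth either, candidate sites supported mainly by reads that change location or uniqueness between runs will be flagged for independent validation.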